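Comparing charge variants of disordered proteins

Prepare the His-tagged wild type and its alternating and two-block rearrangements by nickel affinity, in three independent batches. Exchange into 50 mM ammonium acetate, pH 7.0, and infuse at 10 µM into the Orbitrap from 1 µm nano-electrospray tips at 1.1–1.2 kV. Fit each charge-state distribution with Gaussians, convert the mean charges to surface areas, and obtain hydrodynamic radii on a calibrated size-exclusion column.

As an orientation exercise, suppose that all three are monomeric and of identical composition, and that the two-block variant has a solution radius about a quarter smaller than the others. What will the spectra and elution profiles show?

Let's take the size change first. A radius of 0.75 times the others implies roughly 0.55–0.6 times the surface area, if we treat the shapes as similar. Mean charge scales approximately with the square root of area, or slightly more steeply, so we expect roughly a quarter to a third less charge, though this is only a guide for flexible chains.

Could electrospray itself make the two-block chain look compact? Opposite blocks might pair as the droplet dries, lowering the charge. But composition and ionisable groups are identical, the spray conditions are shared, and we already know that this variant is smaller in solution. Such pairing could exaggerate the shift, but is unlikely to reverse it. The column also measures size without any gas-phase step.

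So we should see the same monomer mass for all three. The wild type and alternating variant should give broad, probably multimodal distributions with substantial high-charge populations. The two-block variant should shift towards lower charge and higher m/z, with more weight in the compact Gaussian component and a smaller apparent surface area. On the column, it should elute later, while the other two emerge earlier and close together. Both methods should rank it as the most compact.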